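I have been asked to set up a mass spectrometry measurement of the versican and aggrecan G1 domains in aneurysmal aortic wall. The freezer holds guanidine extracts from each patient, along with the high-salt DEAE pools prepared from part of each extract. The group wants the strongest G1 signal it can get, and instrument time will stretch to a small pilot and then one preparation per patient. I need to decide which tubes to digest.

I should digest the unfractionated extracts, because I expect weaker G1 in the pools. High salt collects molecules carrying glycosaminoglycans, and in this tissue much G1 has been cut free of those chains and elutes earlier. Proteoglycans gain only about threefold overall, too little to repay that loss. G3 tends to rise as G1 falls, so protein totals could hide both shifts from me. The evidence is thin, so my pilot will compare a few matched extracts and pools at equal peptide loading, with each domain scored separately.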